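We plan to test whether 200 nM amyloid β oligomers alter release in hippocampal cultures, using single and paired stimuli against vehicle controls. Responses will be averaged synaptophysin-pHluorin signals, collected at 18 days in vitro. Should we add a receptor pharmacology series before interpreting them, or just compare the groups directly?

Paired responses can mislead when something downstream reports release and the treatment changes that reporter too. With AMPA currents, prior desensitization by oligomers might prop up a ratio that increased release should lower. The proposal is unreplicated and labs' findings conflict, so people recording an unchanged electrical ratio need to check their own system optically.

That masking requires receptors between vesicle fusion and the signal. Your light comes from the vesicles themselves, so there is no such step.

Compare the groups directly, matching solvent and exposure time, and use the single-stimulus signal as your measure of release. You needn't block desensitization, because you're already using the method that would resolve an ambiguous paired-pulse ratio.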